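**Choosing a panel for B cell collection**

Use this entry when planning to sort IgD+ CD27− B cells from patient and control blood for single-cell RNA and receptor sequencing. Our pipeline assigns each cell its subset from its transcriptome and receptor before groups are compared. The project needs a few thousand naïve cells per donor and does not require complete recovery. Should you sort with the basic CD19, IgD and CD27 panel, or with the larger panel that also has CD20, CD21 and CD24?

1. **Choose the basic panel.** This sort only enriches, because identity is assigned afterwards, cell by cell. Any memory cell collected will be labelled and set aside. Narrower gates lose cells, may exclude interesting populations, and have no established benefit in fluorescence sorting.

2. **Confirm that CD27 is resolved.** Run a fluorescence-minus-one control and look for a distinct IgD+ CD27+ population in the full stain. This shows that the stain is good enough to place the boundary. Correct weak staining before using patient material.

3. **Sort live, single CD19+ IgD+ CD27− cells.** Apply the same strategy to all donors so that collection is comparable. Take enough to cover losses in washing and capture. Missing some naïve cells outside the gate is acceptable for this project.

4. **Rerun a small aliquot on the same markers.** This is the right test of whether the instrument collected the events you selected. It cannot establish that they are naïve, but the sequencing will address that.

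5. **Let the pipeline classify every cell.** Trouble arises when gate membership is taken as identity. In human blood gated computationally on CITE-seq signals, the IgD+ CD27− gate can include many memory-classified cells, in shares that can shift with disease and resemble intrinsic differences. Results differ between labs, and sorted cells appear much cleaner on limited evidence, so look at the isotypes and mutation counts in your own output. You need both, since unswitched memory cells pass an isotype check.

6. **Compare the cells that the pipeline calls naïve.** Their labels no longer depend on the sort gate, so stray memory cells in the tube cost only some sequencing capacity. Book the sort with the basic panel and proceed as usual.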